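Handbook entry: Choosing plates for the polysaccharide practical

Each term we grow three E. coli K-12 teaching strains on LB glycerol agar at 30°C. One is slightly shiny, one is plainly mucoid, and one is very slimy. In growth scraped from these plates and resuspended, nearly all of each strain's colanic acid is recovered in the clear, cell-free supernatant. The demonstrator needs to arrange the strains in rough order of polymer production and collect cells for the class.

Colony appearance misleads when some strains anchor their colanic acid and others shed it, because retained polymer may add little visible slime. Here all three release nearly everything under the very conditions being scored. There is no sizable anchored pool to overlook, so ordinary visual ranking suits the purpose.

1. Streak the strains on one batch of agar and incubate them together at 30°C. Medium and temperature affect polymer production, so the plates need the same treatment.

2. Compare well-separated colonies of the same age, because crowding and incubation time alter their appearance.

3. Arrange the strains from slightly shiny to very slimy, and label them low, medium, and high producers. With the polymer released in every case, obvious differences in slime are a reasonable guide to the amount made.

4. Resuspend the growth and collect the cells with the usual spin. The supernatants come out clear, so decanting loses few cells.

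5. Photograph the plates and record the order as a rough ranking of polymer production, which is all the class needs.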